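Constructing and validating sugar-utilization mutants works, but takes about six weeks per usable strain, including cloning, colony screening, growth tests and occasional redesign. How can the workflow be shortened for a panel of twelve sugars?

Drop the cloning and run all twelve in parallel. Assuming E. coli K-12, order Keio mutants, or use lambda Red with PCR cassettes carrying 50 bp homology arms. Use P1 transduction if you need your own background.

Choose two targets per sugar upfront so redesign doesn't cost another round. Favor the first dedicated catabolic enzyme with no likely substitute, since transporters are often redundant and later blocks can accumulate toxic sugar phosphates. Sugars imported by a phosphotransferase system arrive phosphorylated, so even that first block may inhibit growth.

Screen four colonies each by junction PCR, then test washed cells against all twelve sugars in 96-well plates, with parent and no-carbon controls. Include broth with and without each mutant's sugar to catch inhibition. Sequence only the keepers, and remove markers only where polarity or further editing requires it.

Expect roughly four to six weeks for most of the panel. Check the parent on every sugar first, since K-12 cannot normally use sucrose or cellobiose.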